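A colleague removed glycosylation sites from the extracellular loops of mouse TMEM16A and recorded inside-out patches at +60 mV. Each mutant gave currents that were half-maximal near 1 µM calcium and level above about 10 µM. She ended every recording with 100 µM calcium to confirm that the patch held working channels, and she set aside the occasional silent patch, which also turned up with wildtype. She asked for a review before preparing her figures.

High calcium is the customary test for working channels, and its weakness is that it depends on a usable calcium-binding site. When that site is mutated, even 10 mM calcium or strontium can leave functional channels shut. The control must then be whichever activator the mutations disturb least, regardless of its wildtype potency. For TMEM16A that means millimolar cadmium, which is about a thousand times weaker than calcium on wildtype but opens such mutants without an introduced cysteine.

Her mutants, however, are half-activated near 1 µM calcium, just as wildtype is. Their calcium sensitivity is intact, and 100 µM lies well onto the plateau. There is no reason to think that a silent patch hides channels needing a different ion, so cadmium would add nothing here.

Her control is the right one. She should keep the 100 µM application, subtract the current in calcium-free solution, and check for rundown as usual. She can then normalize each patch to its saturating response, report how many patches were silent, and prepare the figures.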